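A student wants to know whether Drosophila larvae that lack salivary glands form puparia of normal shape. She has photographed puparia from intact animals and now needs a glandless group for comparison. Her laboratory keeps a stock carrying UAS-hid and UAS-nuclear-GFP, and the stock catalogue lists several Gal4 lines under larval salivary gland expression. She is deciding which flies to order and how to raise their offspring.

**Will a catalogued gland driver do?**

Don't assume so. AB1, C147, T155 and 34B leave no surviving larvae with UAS-hid, probably because they also express in vital tissues.

**What should she cross instead?**

She should use GawB-derived hsp70-Gal4 without heat shock. It is constitutively active in larval salivary glands, so hid destroys them while allowing pupariation.

**How should she rear the offspring?**

She should provide fresh, moist yeast paste at 25°C, always staying below 30°C to avoid body-wide induction. Survival rates are unestablished, so she should first check pupariation and gland loss against GFP-only controls.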